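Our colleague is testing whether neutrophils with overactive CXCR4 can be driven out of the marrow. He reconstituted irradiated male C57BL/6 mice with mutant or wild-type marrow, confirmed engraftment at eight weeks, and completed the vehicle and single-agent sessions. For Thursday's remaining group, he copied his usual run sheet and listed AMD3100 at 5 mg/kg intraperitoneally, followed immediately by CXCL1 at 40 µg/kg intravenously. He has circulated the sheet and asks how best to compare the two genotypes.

Change "immediately" to "20 minutes later" before anyone doses a mouse. Simultaneous exposure to these amounts of AMD3100 and CXCL1 can be rapidly lethal, including in the wild-type controls, and using different injection sites should not be counted on for protection. The pair has been tolerated when AMD3100 leads by 20 minutes. His completed sessions show only how the animals handle one drug at a time.

Thursday should then become a pilot with a few chimeras of each genotype, dosed by his intended routes. He should fix humane endpoints in advance, watch without interruption once CXCL1 is in, and stop to reassess dose, route and interval if an animal becomes distressed. The lethality is poorly characterized, and findings elsewhere are mixed, so this is how he learns whether the revised schedule suits his colony.

Next, he needs matching controls. His earlier single-injection groups had different handling, so the main comparison needs control and single-agent mice that receive vehicle on the new two-injection timetable. The sheet should define the second injection as time zero.

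He should collect small blood samples before the first injection and at one, two and three hours. In wild-type chimeras, he can plan on about eightfold mobilization with one agent and about 10- to 14-fold with both. That is roughly additive, and doubling the dilution for combination samples is a sensible start. Before expanding, he should confirm that these mice stay healthy and exceed both single-agent groups.

Finally, he should compare genotypes using both absolute neutrophil counts and fold mobilization, which is each count divided by the same animal's baseline. Mice with excessive retention may barely respond to either drug yet climb around 40-fold with the spaced pair. Because they start so low, that larger ratio need not mean that they have more circulating neutrophils than the controls.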